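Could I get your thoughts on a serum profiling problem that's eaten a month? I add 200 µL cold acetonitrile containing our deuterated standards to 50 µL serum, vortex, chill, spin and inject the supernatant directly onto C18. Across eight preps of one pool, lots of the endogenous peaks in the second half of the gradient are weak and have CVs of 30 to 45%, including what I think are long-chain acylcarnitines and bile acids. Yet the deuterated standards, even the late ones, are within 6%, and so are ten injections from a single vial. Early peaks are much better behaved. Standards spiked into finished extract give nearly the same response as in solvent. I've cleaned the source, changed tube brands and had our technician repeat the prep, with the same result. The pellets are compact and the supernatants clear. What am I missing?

Your late analytes are most likely bound to albumin and going down with the pellet. Standards added in acetonitrile never get to bind, so they miss the loss.

Acidify first, which probably loosens that binding. Add 5.6 µL of 10% formic acid to 50 µL serum, vortex for 30 seconds, hold briefly and consistently on ice, then crash with 220 µL cold acetonitrile. That gives 1% acid before the solvent. Less falls short, and acidifying the finished extract won't help. Check that polar and acid-labile compounds survive.

Otherwise, try 200 µL methanol or 1:1 methanol/acetonitrile, added gradually while vortexing, then shake for 10 minutes before chilling. Isopropanol is the fallback for the greasiest ones.

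Compare these with your current prep, five replicates each, correcting for dilution. In every version, incubate the standards with the serum for 30 minutes first, keeping their solvent below 5%. If I'm right, the late standards will now turn weak and variable in your current prep. For a quicker check, re-extract a pellet with methanol and look for the missing peaks.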